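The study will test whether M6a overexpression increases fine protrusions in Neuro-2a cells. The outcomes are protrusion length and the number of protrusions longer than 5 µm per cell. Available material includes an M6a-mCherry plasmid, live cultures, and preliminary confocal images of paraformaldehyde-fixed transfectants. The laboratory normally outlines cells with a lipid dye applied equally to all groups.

We will trace mCherry in M6a cells and in controls expressing an mCherry-tagged surface protein that induces no tubules. DiI-C18 will not define endpoints, because incomplete filling could selectively shorten induced tubules and drop them below our threshold. Any shared staining will use NBD-C6-sphingomyelin, checked against mCherry because evidence for its better tip labeling is qualitative.

Since fixation can itself eliminate or truncate protrusions, we will first compare mCherry counts and lengths in both groups live and fixed. A decline in either will move all measurements to live imaging.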